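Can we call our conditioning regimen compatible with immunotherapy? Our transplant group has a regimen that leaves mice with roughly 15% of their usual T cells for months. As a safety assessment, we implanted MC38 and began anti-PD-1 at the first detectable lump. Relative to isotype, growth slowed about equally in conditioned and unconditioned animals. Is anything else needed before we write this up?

Yes, you need a harder test, since the surviving T cells may be enough for a tiny tumor. Repeat all four arms at several starting sizes, including 100–200 mm³. Reports on larger MC38 tumors are mixed, so see whether antibody alone distinguishes your groups. Should even unconditioned mice stop responding, pilot local radiation plus cisplatin in every arm, two days before antibody. This can restore benefit in controls while severely lymphopenic mice gain none. Support is thin, so verify it with your regimen, and limit that conclusion to blockade after chemoradiotherapy.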